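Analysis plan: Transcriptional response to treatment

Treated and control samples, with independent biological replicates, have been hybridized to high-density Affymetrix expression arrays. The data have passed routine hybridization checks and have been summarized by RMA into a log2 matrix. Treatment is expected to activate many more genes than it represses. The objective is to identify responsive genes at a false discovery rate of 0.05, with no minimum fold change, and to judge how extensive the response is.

A mainly one-directional response, tested without a fold-change threshold, leaves this study exposed to intensity-dependent skew remaining after RMA. Skew between groups can generate most of a list of small significant changes, while skew among replicates conceals true ones. We will therefore examine the summarized values before testing.

1. We will exclude control probe sets, leaving N rows, and define each row's reference r as its mean across arrays after trimming 25% from each tail.

2. We will plot the difference between group means against their average, and each array against r in the same manner, adding lowess curves. Ordinary scatter plots can hide the distortion. A tilt, arch or S shape will trigger correction. If all plots lie flat at zero, we will proceed to step 7.

3. We will rank rows within each array, calculate each row's rank variance over all arrays, and eliminate the (N − 5000)/4 most variable. Four rounds will yield one global set of 5,000. Ranks will be recomputed every round, because strongly regulated genes shift those of unchanged genes.

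4. For each array's values x, we will compute M = x − r and A = (x + r)/2, then fit a lowess curve f(A) to M with span 0.25. Only the invariant set will be used, as an all-gene fit could absorb real activation.

5. Each curve must track its invariant points. Where intensity coverage is uneven, we will widen the span toward 0.5 and inspect the extremes.

6. We will interpolate f for every probe set, substitute x − f(A), and confirm flatter plots and lower average replicate variance.

7. We will test for differential expression and, if correction was applied, compare the lists obtained with and without it before describing the response as widespread.

The procedure requires many unchanged genes across the intensity range. It cannot recover a uniform global shift or remove gene-specific batch effects. Its support rests on simulations and on real data whose truth was unknown, so lost hits will be reported as suspect rather than false.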